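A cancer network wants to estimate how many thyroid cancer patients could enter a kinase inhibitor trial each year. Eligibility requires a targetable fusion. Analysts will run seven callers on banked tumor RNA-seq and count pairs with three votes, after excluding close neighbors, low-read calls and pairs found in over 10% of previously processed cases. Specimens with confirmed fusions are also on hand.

Question 1. Why might the count be too low despite three votes?

The exclusions apply regardless of agreement. Read thresholds sometimes remove patient drivers, and a genuine fusion can be rejected because it looks frequent among past calls. The latter is known only from EML4-ALK in a synthetic control, so its effect on this count has to be checked.

Question 2. Which change matters most?

Make a list of known pathogenic pairs, including those that qualify for the trial, and waive the exclusions for them when at least two callers agree. Examine single-caller hits on the list separately. Count rescued calls only after independent confirmation.

Question 3. What must happen before enrollment is forecast?

Since the waiver cannot help unlisted drivers, analyze confirmed specimens and diluted controls three ways: exclusions off, exclusions on, and exclusions with the waiver. Identify what removed each missing fusion from its historical frequency, gene distance and reads. A clean result clears only the pairs tested, so base the forecast on counts obtained with the waiver in place.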